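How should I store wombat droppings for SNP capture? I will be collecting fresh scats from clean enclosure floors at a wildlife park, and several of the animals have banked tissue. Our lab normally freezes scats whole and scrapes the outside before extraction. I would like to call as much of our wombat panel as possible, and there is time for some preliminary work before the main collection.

Scat genotypes come from a little host DNA mixed with microbial and dietary DNA, and handling affects how many loci get called. Fresh koala pellets frozen and then shaved lose about two thirds, while washed ones lose about a sixth. That advantage is not established for wombats, so test it on matched scats, stored as you really will store them. Process one your usual way. Shake its partner in lysis buffer, remove it, freeze the liquid immediately and extract from that. Switch to washing if it calls more loci and its genotypes agree with your banked tissue.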